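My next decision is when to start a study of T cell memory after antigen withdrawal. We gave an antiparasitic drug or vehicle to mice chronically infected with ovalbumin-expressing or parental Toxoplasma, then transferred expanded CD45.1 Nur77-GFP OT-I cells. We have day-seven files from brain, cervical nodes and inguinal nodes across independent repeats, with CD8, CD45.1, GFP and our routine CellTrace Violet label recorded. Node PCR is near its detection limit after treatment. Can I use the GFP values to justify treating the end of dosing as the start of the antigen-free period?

Expanded T cells recovered after a week in a chronically infected mouse can carry the same Nur77-GFP signal whether or not their antigen is present, even when dye dilution differs about fivefold. GFP could therefore lead you to study supposedly resting memory cells that are still being stimulated. Let division decide your start date.

1. Confirm that the infections were time-matched and that the dye was added after expansion, just before transfer. Look up starting GFP if you recorded it.
2. Analyse each tissue separately, selecting donors by CD45.1. Selecting violet-positive cells would discard the strongest responders.
3. Draw the fully diluted gate using unlabelled host CD8 cells.
4. Calculate F = 100 × fully diluted donor cells / all donor cells for every sample. This describes recovered cells, and does not tell you what fraction of the injected cells responded.
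5. Within each treatment and node type, subtract mean parental F from mean ovalbumin F. Estimate the difference and its confidence interval with experiment as a block.
6. Check that the vehicle arm gives a positive difference, and that fully diluted donors accumulate in its brains only with ovalbumin. Heavy dilution in parental mice points to culture-driven or bystander division.
7. Examine the treated arm. A reproducibly positive difference means antigen is still stimulating cells, so postpone the memory study and test later. A difference tightly centred on zero, with a working vehicle comparison and no antigen-dependent brain accumulation, supports saying that stimulation is undetectable.

Neither PCR nor the inguinal node can replace the parental control. Antigen may outlast detectable DNA, and distant nodes can be as positive as draining ones. Because cells recirculate, locating any remaining antigen would need earlier sampling or an egress block after homing.

The evidence against GFP is limited to one model and time point. Compare it between your two vehicle groups, and keep it as supporting evidence only if it separates them.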